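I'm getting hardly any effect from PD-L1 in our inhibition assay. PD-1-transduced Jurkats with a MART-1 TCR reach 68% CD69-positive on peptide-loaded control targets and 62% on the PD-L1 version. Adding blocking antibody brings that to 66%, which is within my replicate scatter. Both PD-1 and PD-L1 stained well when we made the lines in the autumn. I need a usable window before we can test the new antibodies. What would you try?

My best bet is that the peptide stimulus is overwhelming PD-1, which inhibits best when TCR signalling is modest. Titrate peptide from 10 µM to 10 pM on both targets, with and without blocker, and look for a window around the EC20 to EC50. Add the blocker at 10 µg/mL, 30 minutes before mixing the cells, and include an isotype control.

Restain both lines first, since expression may have drifted since autumn. If either is dim or mixed, thaw an early vial or sort the bright cells. Check that HLA-A2 matches between targets too.

CD69 may also be hiding inhibition because it takes little signal to switch on. If you stain after overnight culture, try a four-hour plate too, in case the inhibited cells are catching up as CD69 plateaus. Start with 50,000 Jurkats and 50,000 targets per well, and measure IL-2 in the supernatant at 24 hours as well as CD69 median fluorescence. IL-2 usually gives a better window but needs costimulation, so add CD86 if your targets lack it. Avoid high CD80, which binds PD-L1 on the same cell and hinders PD-1 engagement.

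Before screening, aim for at least twofold suppression that the blocker reverses, with no antibody effect on control targets. If you still can't get that, move to an NFAT luciferase readout at six hours or a commercial PD-1 blockade reporter pair.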